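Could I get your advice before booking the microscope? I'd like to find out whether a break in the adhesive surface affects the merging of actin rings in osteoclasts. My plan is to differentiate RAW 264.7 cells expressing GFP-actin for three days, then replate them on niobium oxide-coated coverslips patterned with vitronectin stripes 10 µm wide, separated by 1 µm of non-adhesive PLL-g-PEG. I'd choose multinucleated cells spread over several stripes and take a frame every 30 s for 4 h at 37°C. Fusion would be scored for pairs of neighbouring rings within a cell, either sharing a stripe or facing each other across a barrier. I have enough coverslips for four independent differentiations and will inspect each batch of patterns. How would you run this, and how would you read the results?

The signal starts as GFP-actin in podosomes, which assemble on vitronectin and turn over within minutes. Rings therefore move by rebuilding, and even a 1 µm gap could interrupt them while the cell spans it. Your 30 s frames should follow this well.

Shape could confuse the comparison, since rings sharing a stripe tend to meet at curved ends, while those across a barrier meet along flattened sides. However, curvature would have to almost prohibit side-on merging to mimic a strong block. Podosomes are far smaller than either curve, and the flattening itself reflects arrest at the adhesive edge. I would expect a modest effect, which you can check using small, rounded rings and flat contacts on uniform vitronectin.

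At the imaging step, adjacent rings could blur together, or one could dissolve or leave focus and be counted as fused. This is manageable with a high-aperture objective, focus lock and a definition requiring loss of the shared wall and one continuous outline lasting several minutes. Record collapse and separation too, so those pairs stay in the denominator.

I would book the microscope. Label the pattern, let the cells spread and reform rings, and score fusions per close encounter, using the same starting distance (say 2 µm) for both classes. I expect frequent fusion within stripes and little across intact barriers, where rings should stall or slide along the edge. That would show that merging depends on a continuous adhesive surface. Similar frequencies would mean that rings can bridge 1 µm.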